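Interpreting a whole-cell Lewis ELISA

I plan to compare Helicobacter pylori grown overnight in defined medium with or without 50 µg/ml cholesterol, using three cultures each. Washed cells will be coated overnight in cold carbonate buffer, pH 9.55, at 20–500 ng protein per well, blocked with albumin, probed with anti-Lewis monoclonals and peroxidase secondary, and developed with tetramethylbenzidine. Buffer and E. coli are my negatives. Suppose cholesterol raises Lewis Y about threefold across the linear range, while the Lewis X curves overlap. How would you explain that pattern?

Let's walk the cells through the assay and ask which step could triple one signal while leaving the other alone.

We begin with washing and the plastic. Cholesterol changes the H. pylori envelope, so it could change how many cells stick, and carried-over medium protein could distort our loading. But we'd need a threefold difference, and it would shift Lewis X too, since both epitopes sit on the LPS of the same preparations. Provided the Lewis X curves rise with loading and stand clear of the negatives, their overlap rules strongly against this. The alternative needs Lewis X per cell to fall by just enough to cancel the extra sticking.

Next comes the night in carbonate at pH 9.55. That can loosen membranes and slowly hydrolyse ester-linked lipids, but the glycosidic bonds of the Lewis epitopes are stable in cold, mild alkali. Any LPS it releases should carry both antigens. Likewise, albumin can draw off some cholesterol, but it has no obvious way to uncover Lewis Y alone by threefold.

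Then we have detection. Bacterial peroxidase activity or nonspecific binding of the secondary antibody could add colour, and E. coli wouldn't fully control for either. However, both would add to the Lewis X wells too, so neither fits.

So we'd explain the pattern as a real, selective increase: cells grown in cholesterol display about three times as much antibody-accessible Lewis Y per unit protein. Lewis Y is Lewis X with an additional α1,2-linked fucose, so more terminal fucosylation or more Lewis Y-capped chains is plausible. Lewis X needn't fall, because the converted share may be small or its pool replenished. The ELISA doesn't separate greater synthesis from better exposure of the epitope, and an LPS immunoblot would be our next step for that.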